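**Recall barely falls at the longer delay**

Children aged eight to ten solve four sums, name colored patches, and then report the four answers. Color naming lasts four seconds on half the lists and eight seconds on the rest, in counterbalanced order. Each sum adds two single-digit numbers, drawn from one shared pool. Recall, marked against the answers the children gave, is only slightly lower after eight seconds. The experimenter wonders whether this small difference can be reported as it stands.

Report the difference from the usual analysis. Fit a logistic model with a child intercept, categorical serial position and delay, and give the delay effect with its confidence interval.

Forgetting can be concealed when lists contain a fixed mix of short and multi-step sums, because the less memorable multi-step answers tend to get the briefer waits. Here all sums take one step and color naming sets the delay, so there is no sum-length cost to adjust for. Read the estimate as the loss from four more seconds of filled delay, including any interference.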